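An electron microscopist who sees antibody fragments only on detached subunits of HIV's envelope protein would naturally assume that binding breaks the assembly. From my reading, intact assemblies probably go unbound because adjacent subunits hide the site, and more open versions can bind. What I take from this is that something can be present and whole, yet offer a probe no foothold.

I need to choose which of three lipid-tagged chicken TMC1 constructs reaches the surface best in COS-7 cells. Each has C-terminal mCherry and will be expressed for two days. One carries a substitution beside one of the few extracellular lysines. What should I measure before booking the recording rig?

I would ordinarily biotinylate, but then lysines are my footholds, and the membrane or nearby residues could hide them as those subunits do. That probably explains why mouse TMC1 labels weakly at the surface while human TMC1 labels well. I can't tell which the chicken protein resembles, and I could reject my best construct. Loosening the structure is no solution for me, since it might alter delivery.

I'll check all three models for lysines that are exposed, unpaired and clear of the membrane, and test whether a known surface-localised version labels well above an ER-retained one. Unless both checks pass, I'll rank the constructs by confocal overlap with EGFP-CAAX across independent transfections, call close results ties, and confirm the leader against the retained control in isolated plasma membranes.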